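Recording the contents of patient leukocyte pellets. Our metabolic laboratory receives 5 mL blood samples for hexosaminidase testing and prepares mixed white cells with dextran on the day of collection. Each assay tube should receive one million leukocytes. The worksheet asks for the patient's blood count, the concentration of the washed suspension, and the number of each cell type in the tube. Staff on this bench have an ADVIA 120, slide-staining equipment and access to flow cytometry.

Always obtain the tube's cell fractions by stained cytospin or lineage-marker flow. Dextran preparation makes neutrophils lose myeloperoxidase, so the ADVIA's differential reports some as monocytes, even on unflagged runs.

1. Count and differentiate the blood before any additions, because this gives valid patient values.
2. Keep isolation gentle and consistently timed, with few spins, since lysosomal enzymes escape as well.
3. Use the baso channel for the suspension's concentration, as its nuclear readings are unaffected. Pipette one million divided by that concentration.
4. Count the cytospin, or use flow if monocytes are critical, because 400 cells resolve a 6% fraction only to about ±2.3 points.
5. Multiply each fraction by one million and state the method, since cell types differ in enzyme activity.
6. Express activity per leukocyte, because residual red cells dominate the protein.

Only one laboratory's evidence underlies this precaution, so check locally. Relative to whole blood, degranulated neutrophils sit further left on the peroxidase plot, while the baso plot looks the same.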